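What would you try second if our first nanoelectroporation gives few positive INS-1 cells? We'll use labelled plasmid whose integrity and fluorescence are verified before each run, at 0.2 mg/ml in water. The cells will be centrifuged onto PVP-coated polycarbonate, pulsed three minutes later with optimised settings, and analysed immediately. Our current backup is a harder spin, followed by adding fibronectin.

Best answer: People will suggest bad DNA, but your checks before each run exclude that.

Notice instead that all your versions need attachment on a very short deadline. Pushing harder doesn't necessarily make something stick, and an adhesive that is excellent after hours may do little in minutes. Your cells could therefore remain badly sealed to the pores through all three attempts. You might then abandon the method, believing that adhesion had been ruled out because fibronectin didn't help.

Which coating acts fast enough has to be learned by experiment. For just-spun INS-1 cells, polyvinylpyrrolidone (PVP) and bare polycarbonate give very little uptake. Fibronectin doesn't rescue it either, on limited evidence. Alumina gives a dramatic gain, probably from quicker adhesion and sealing, so centrifugation clearly leaves room for chemistry to matter.

Make your next membrane one with about 12 nm of alumina, put on by atomic layer deposition at 90 °C. Use 200g for one minute, keep the three-minute gap and the pulses unchanged, and run it beside the PVP membrane. If you still want to test fibronectin, include it in that session with alumina as the positive control.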